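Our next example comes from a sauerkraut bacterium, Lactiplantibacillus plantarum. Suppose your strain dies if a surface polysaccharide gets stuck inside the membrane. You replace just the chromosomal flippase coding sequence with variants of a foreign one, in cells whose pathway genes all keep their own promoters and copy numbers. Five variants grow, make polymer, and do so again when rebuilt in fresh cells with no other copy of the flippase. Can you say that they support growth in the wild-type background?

Most of you would take the rebuilt strains at face value, and you would be right. Doubt arises when selection runs the initiating enzyme from an inducible promoter. That can let weak variants survive even though they would die at native expression, however normal the control's polymer yield looks. But look at our cells. Every promoter and gene dosage was native from the start, so the relevant test has already happened. Report that all five support growth, and measure yield and morphology as usual to describe how well they work.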